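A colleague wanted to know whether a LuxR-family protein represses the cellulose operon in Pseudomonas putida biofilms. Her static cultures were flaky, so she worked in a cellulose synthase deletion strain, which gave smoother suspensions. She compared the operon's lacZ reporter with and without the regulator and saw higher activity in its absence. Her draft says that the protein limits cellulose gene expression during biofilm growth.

The draft may credit normal biofilms with repression that is appreciable only when cellulose synthesis is broken. A synthase deletion can change the promoter's response to a regulator, so sharing it between strains does not cancel it. She should assay wild type, both single mutants and the double mutant together in static culture, homogenizing whole cultures and normalizing all to protein if flakes remain. She should report fold and absolute changes in each background and base her claim on the synthase-intact pair. How often backgrounds disagree is unknown, so hers need checking.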